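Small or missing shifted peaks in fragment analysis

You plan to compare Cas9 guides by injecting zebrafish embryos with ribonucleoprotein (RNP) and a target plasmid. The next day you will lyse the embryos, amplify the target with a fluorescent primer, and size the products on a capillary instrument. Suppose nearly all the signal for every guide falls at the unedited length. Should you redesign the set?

Keep the guides and change the extraction. Whole zebrafish lysate yields too little detectable plasmid editing even from active guides, going by practical experience rather than any documented comparison. Unedited plasmid outside nuclei probably swamps the PCR, and capillary sizing reads that same mixture. Reinject with 10 pg of plasmid and 3 fmol of RNP. At 24 hours, homogenize 20 dechorionated embryos on ice and pellet the homogenate. Resuspend in cold buffer and spin through 1 M sucrose twice (5,000×g, 8 minutes, 4°C). Lyse these nuclei and rank the guides by their shifted peaks.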